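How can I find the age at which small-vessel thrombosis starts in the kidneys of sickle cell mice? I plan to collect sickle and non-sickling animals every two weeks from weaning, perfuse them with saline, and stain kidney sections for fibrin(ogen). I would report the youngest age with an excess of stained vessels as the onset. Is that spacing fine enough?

Most people would add more collection ages, but closer spacing cannot fix a preparation that misses the first clots. In IL-10 knockout mice with Plasmodium chabaudi malaria, live imaging reveals coagula flowing through brain vessels while perfused sections are still inconclusive. Sickle kidneys may or may not behave that way, so check.

At your youngest age, inject fluorescent fibrinogen intravenously into both genotypes, 48 and 24 hours before imaging, and give no heparin. Under anaesthesia, record superficial kidney vessels by two-photon microscopy for 15–45 minutes. Count moving and lodged aggregates blind. If sickle mice already exceed controls, go younger, and otherwise go older. Your answer will apply to the outer cortex, since the medulla is out of reach.

You may be tempted just to drop the saline flush. However, washout is only a possible explanation for the brain discrepancy, and even an unperfused slice could miss something that passes rarely.

Keep your fortnightly sections for established thrombi, and take the age of onset from the recordings.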